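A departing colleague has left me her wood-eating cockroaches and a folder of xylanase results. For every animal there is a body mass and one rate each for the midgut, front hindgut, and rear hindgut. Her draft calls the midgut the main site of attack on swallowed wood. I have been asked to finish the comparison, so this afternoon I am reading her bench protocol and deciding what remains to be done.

Each of these numbers arose when a length of gut was ground up, mixing tissue with food. In life, the peritrophic membrane keeps wood off the midgut epithelium. Grinding lets epithelial enzymes count anyway, which could inflate the midgut severalfold while adding little to a hindgut whose activity is mostly luminal. No arithmetic on her spreadsheet will unmix them.

So I need fresh, weighed animals. I'll lay each segment in about 100 µL of chilled buffer at its own luminal pH, open it and any membrane, and ease the contents out without scraping. Fluid and wood go together, and the wall gets its own tube. After sonicating and spinning, I'll assay the supernatants and detergent-extracted pellets against blanks.

I'll scale each rate to the full extract volume, divide by body mass, and add the two extracts. The deciding comparison is midgut lumen versus both hindgut lumens summed.

She may still be right, since some insects keep most midgut activity in the lumen. If the luminal percentages are alike across regions, her ranking stands.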